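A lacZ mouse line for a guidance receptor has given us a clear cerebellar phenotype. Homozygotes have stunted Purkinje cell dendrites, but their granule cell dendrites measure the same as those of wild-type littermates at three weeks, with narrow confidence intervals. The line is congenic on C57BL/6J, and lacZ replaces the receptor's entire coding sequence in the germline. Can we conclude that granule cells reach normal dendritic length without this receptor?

A mutant can make functional protein only if it retains sequence encoding it. Residual output is roughly total transcript multiplied by the fraction carrying an intact coding message. In an intronic gene trap, splicing around the cassette can keep that fraction above zero, sparing less demanding cells and mimicking selectivity.

Here, lacZ replaces the entire coding sequence, so the fraction is zero in every cell. Leftover receptor therefore cannot explain the normal granule cells. Make the usual littermate comparison and report that they reach normal dendritic length without it, at this age and on this background.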